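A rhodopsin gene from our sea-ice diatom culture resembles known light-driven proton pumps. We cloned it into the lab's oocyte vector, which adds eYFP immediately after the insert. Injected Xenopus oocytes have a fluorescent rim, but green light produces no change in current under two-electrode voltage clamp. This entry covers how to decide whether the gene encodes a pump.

Most people would first swap eYFP for a small epitope and accept a second flat trace as a negative. However, either tag can abolish a working rhodopsin's current when attached directly to the C terminus. A fluorescent rim does not establish activity. Make both constructs below before judging the gene.

1. Restore the native C terminus, with no tag. If this change alone brings back current, the tag is implicated. Silence remains ambiguous, because too little protein may reach the surface.
2. Build a version that addresses delivery and the tag together. Trim any predicted N-terminal targeting peptide. Join, in order, rat gastric H+/K+-ATPase β-subunit residues 1–105, the first ten residues of Coccomyxa rhodopsin, the trimmed candidate, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal. The leader aids delivery, and the signal between rhodopsin and eYFP can rescue a tagged pump.
3. Inject about 30 ng of cRNA per oocyte. Run both constructs, the original fusion and a known pump in the same batches, so that oocyte quality cannot explain differences.
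4. Incubate for two to three days at 16°C with 1 µM all-trans-retinal to supply the chromophore.
5. Record light responses from −120 to +30 mV. If the leader raises both surface fluorescence and current, delivery was probably limiting.
6. Replace sodium with N-methyl-D-glucamine and chloride with aspartate, then vary external pH from about 5.6 to 8.8. Proton pump current should survive the replacements and stay outward, weakening at negative voltages and acidic pH. If it reverses, resequence, since one substitution at the conserved helix III arginine can create a proton channel.
7. If every construct stays silent, leave the function undetermined and seek an independent assay with untagged protein.

This design comes from essentially one protein, so let the side-by-side recordings show whether it suits yours.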